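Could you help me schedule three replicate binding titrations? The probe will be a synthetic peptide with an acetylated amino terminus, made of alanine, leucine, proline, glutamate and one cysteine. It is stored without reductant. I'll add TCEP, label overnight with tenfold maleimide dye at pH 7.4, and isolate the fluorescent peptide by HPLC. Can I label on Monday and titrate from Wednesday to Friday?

You are giving excess reagent many hours to do one job. Such conditions often make unwanted relatives of the product, as when prolonged heating with base scrambles amino ester stereocenters, probably by removing their protons.

But a side reaction needs a second susceptible group. In a protein such as cytochrome b5, the cysteine can stay in a TCEP-resistant dimer while dye collects on lysines and the amino terminus. That is why those preparations call for gel-confirmed reduction with DTT, and peptide mapping.

Your peptide has no lysine, and its amino terminus is capped, leaving only the thiol to take up dye. Any surviving dimer stays unlabeled and merely costs yield. Keep your schedule: label on Monday night, purify on Tuesday, freeze aliquots in the dark, and thaw one for each titration.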